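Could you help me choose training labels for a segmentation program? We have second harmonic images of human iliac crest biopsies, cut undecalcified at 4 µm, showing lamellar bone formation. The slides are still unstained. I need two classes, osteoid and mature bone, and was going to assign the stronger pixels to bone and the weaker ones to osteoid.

Take your labels from mineral maps, because that intensity rule could swap the classes. Deep osteoid has few fibrils, yet should appear brighter than adjoining mature bone, possibly because mineral attenuates the light. Map calcium and phosphorus on each section you imaged, since even the next slice differs too much. Register each pair on osteocyte lacunae. Assign mineralized matrix to bone, and provisionally assign the bordering band with harmonic signal but little mineral to deep osteoid. The brightness pattern rests on limited animal evidence, so verify it in these overlays before training.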